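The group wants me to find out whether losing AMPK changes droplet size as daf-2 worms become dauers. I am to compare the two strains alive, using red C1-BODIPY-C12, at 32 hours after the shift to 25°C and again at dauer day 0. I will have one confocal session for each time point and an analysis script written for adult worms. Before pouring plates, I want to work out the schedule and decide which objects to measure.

The choice of objects matters most. A script written for adults may reject the brightest puncta as gut granules, which is a reasonable suspicion in adults. In daf-2 animals fed this dye from L1 at 25°C, however, the bright structures at both of my time points are predominantly lipid droplets. The day 0 pattern looks similar without gut granules, and at 32 hours fixed stains agree with the live dye, with or without AMPK. Rejecting bright objects would leave me comparing only the dim remainder of each droplet population.

First, I will put synchronized L1s of both strains on dye plates at 25°C. Adding dye once they are dauers would be useless, since they will have stopped feeding.

Second, I will image at 32 and 48 hours, the latter being dauer day 0. If I start at 8 on Monday morning, that means 4 on Tuesday afternoon and 8 on Wednesday morning. Size peaks at about 32 hours and then drops, so I will alternate strains within each session.

Third, I will choose settings that leave the brightest objects unsaturated and use them for both strains.

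Fourth, I will remove any intensity ceiling from the script, outline everything above background in the same intestinal region, and summarize diameters for each worm.

Fifth, I will fix siblings at each time point for Oil Red O, to confirm any size difference between the genotypes.

An occasional labelled object may be something else, but brightness is no ground for rejecting it. If a whole class looks suspicious, I will image a glo-4 version of the strain with matching stage, dye and settings. That mutant has no gut granules, so a surviving pattern would mean that they contribute little.

I will edit the script today and score the bright structures as droplets in both sessions.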